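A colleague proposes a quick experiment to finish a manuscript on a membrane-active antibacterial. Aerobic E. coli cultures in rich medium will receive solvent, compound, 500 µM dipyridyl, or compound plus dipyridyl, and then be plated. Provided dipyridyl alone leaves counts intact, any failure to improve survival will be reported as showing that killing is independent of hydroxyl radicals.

**Review:** The dipyridyl-only arm cannot support that conclusion. Dipyridyl passes the same control in an E. coli strain where it increases both killing and radical probe signal with membrane-active SM10. These four arms could therefore dismiss radicals that were never suppressed. Other groups see protection with other agents, so the direction must be measured here.

Add a 250 µM dose, and read the hydroxyl radical probe HPF alongside counts in every arm. Use three independent cultures and no-dye controls. Unchanged killing supports the proposed claim only if HPF falls to baseline, while rescue with a lower signal suggests radicals may contribute. Greater killing, or no fall in signal, makes the chelator unsuitable.

The manuscript also needs a chelator-free comparison with and without oxygen. Use anaerobic starters and sealed vials of argon-purged medium, in which an obligate aerobe must fail to grow. Continued killing with little HPF signal shows that reactive oxygen is unnecessary, without excluding a contribution in air. Diminished killing is less decisive because metabolism changes too. I recommend holding the claim until this comparison is complete.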